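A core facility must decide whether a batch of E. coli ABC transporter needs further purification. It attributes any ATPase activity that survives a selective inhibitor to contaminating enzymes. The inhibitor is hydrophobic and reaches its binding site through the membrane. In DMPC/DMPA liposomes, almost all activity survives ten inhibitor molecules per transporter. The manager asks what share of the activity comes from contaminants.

1. Can that share be calculated yet?

No. Even pure, active transporter might barely respond. DMPC/DMPA can require roughly thirtyfold more inhibitor than native-like lipids, possibly because penetration is poor.

2. What should the facility do?

It should titrate from equimolar to at least 300-fold in both DMPC/DMPA and POPE/POPG (4:1), with equal lipid-to-protein ratios, equal preincubations and separate solvent controls. Evidence is too limited to apply a fixed correction.

3. What would argue against repurifying?

Nearly complete inhibition at low doses in POPE/POPG would suggest that the supposed contamination was uninhibited transporter.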